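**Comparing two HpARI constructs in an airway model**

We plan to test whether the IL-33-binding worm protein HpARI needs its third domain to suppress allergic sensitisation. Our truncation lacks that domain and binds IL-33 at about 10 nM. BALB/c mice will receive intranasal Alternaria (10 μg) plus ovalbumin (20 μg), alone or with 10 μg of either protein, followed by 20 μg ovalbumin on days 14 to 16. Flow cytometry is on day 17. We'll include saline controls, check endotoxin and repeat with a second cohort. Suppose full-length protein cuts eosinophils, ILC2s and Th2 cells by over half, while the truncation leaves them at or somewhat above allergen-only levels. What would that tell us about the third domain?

Let's follow what each protein meets on its way into the mouse. Saline and ovalbumin should do little to either, and tube losses should be small with 10 μg in an intranasal volume. Endotoxin is being checked. Alternaria extract is less inert, because it contains proteases, so could it selectively destroy the truncation? It would have to remove most of the dose before the early IL-33 burst. These are compact, disulfide-bonded domains, the truncation folds well enough to bind, and full-length protein works in the same mixture. That makes destruction unlikely, and a gel of the dosing mixture would check it easily.

Next, is 10 nM binding too weak? We're giving roughly half a nanomole, which is micromolar even after dilution into a few hundred microlitres, and far exceeds the IL-33 released. Equal mass also gives us more molecules of the shorter protein, so underdosing is a poor explanation.

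Then we ask what binding does to IL-33 itself. Free IL-33 is quickly inactivated by oxidation. A protein that holds it without blocking its receptor, ST2, could preserve it and prolong signalling. That would fit responses somewhat above allergen alone, and it would still mean that suppression depends on the missing domain.

So we'd conclude that the third domain is needed for HpARI to suppress sensitisation in this model, and that binding IL-33 is not enough. The likeliest role is preventing bound IL-33 from engaging ST2, which an ST2 competition assay would test. We wouldn't yet claim that the domain works alone, or that a small excess proves enhancement.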